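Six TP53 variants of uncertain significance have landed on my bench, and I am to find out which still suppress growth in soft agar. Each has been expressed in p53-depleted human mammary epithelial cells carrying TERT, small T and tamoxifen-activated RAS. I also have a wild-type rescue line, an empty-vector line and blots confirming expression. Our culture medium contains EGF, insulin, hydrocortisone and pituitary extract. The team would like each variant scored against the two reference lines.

My scores will mean something only if wild-type p53 keeps colony numbers down. With EGF, insulin and hydrocortisone always present, these cells can form colonies even when p53 works. The references could then overlap, and a damaging variant would look like wild type. Withholding all three briefly while RAS comes on should pull them apart, perhaps because deprivation supplies the stress that p53 responds to.

I will try this on the references first.

1. I will grow them in complete medium without inducer, then wash in supplement-free medium to reduce carryover.
2. On day 0, I will set cells in 0.35% agar on a 0.6% base. The two layers and the overlay will all contain inducer and lack the three supplements. I will leave out the pituitary extract too, since it is another source of growth factors.
3. I will add no supplements on days 1 and 2.
4. On day 3, I will feed complete medium with inducer. The equilibrated concentration is about feed concentration × feed volume ÷ total well volume, so 1 mL over 3 mL of agar gives quarter strength. Every well needs the same volumes.
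5. I will renew complete medium and inducer every two to three days and count after roughly three weeks.

The evidence is limited to knockdown in one mammary system, and rescue lines may behave differently. I will therefore include continuously supplemented and uninduced wells, and check RAS induction and survival in deprived adherent cultures.

I want few wild-type colonies and many empty-vector colonies. If complete medium already achieves that, I can skip withdrawal. If wild type stays high, I will verify its p53 signaling and extend the deprivation. If both fail, I will check viability and cut it back.

Only then will I run the variants, all on one schedule. Scores obtained this way will describe colony suppression after transient deprivation, which may involve stress tolerance as well as anchorage independence.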